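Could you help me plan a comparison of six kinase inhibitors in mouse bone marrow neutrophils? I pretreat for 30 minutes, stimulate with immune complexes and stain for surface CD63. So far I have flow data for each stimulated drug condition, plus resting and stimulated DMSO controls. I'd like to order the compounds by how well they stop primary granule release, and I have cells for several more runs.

Use those runs to measure secreted myeloperoxidase (MPO). CD63 also reaches the surface on other vesicles, so about half the signal can remain when MPO release has stopped. The gap depends on the pathway inhibited, which could reorder your compounds.

Pilot the stimulus to set replication, since MPO may only double. Then give DMSO and every drug both resting and stimulated wells, matching cell numbers and exposure times. Disrupting kinase signaling can lower resting CD63, and your shared baseline would count that as inhibition.

After stimulation, chill and spin the plate. Assay supernatants by MPO ELISA, starting near 1:30 to 1:50. Stain unpermeabilized pellets for viability, Ly6G and CD63, and exclude toxic treatments because dead cells leak MPO.

For each readout in each run, calculate:

Percent inhibition = 100 × [1 − (drug stimulated − drug resting) / (DMSO stimulated − DMSO resting)].

Rank on mean MPO inhibition from at least three independent experiments, with CD63 alongside, and call differences within noise ties. Evidence for the mismatch is limited, so let your paired readouts show which drugs it affects.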